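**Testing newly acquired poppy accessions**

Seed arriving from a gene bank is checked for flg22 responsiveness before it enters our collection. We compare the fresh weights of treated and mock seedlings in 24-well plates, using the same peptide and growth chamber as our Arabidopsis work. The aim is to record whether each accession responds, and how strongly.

1. Germinate on solid MS for two to five days. These plates may contain sugar, as the restriction concerns treatment.
2. **Prepare treatment medium without sucrose**, using liquid MS with vitamins at pH 5.7. The 1% in our Arabidopsis recipe can make responsive poppies score negative while Arabidopsis itself still responds.
3. Pilot mock and flg22 at 0% and 1% sucrose, changing nothing else. Sugar's role is not firmly established, so confirm which medium gives healthy controls and consistent inhibition.
4. Grow seedlings in 500 µL with 5 µM flg22 or water for five to seven days (16-hour days, 23–25 °C), so that weight differences can develop. No refeeding is needed.
5. Weigh at least eight per treatment and repeat independently, because the expected reduction is only about a quarter.
6. Record 100 × (1 − mean treated weight / mean mock weight). Use mocks from the same accession, medium, and experiment, since baseline growth varies.
7. Check apparent negatives with a leaf-disc luminol assay, because unchanged weight does not prove a failure to perceive flg22.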